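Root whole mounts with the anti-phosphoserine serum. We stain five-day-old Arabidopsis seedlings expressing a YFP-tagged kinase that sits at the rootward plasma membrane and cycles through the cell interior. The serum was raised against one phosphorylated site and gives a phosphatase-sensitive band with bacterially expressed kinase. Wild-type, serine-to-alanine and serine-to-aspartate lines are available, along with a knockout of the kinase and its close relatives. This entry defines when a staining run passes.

Do not require untreated wild type to stain. YFP reports all the kinase, while the phosphorylated fraction may exist only briefly, away from the membrane.

1. Blot wild-type, phosphatase-treated, alanine and aspartate proteins together. The bacterial band alone cannot predict root staining, since kinases often emerge from bacteria phosphorylated.
2. If aspartate is recognized while the dephosphorylated and alanine forms are weak or blank, try it as the detection control. Phosphatases cannot erase its epitope, so it can stain membranes where wild type stays dark, which argues against poor penetration.
3. Stain wild type with and without brefeldin A (10 µM, 30 minutes) to trap the internal pool, provided trafficking responds to the drug.
4. Treat alanine and knockout seedlings identically, because relatives or background could supply signal.
5. Measure intensity and YFP colocalization separately for membrane and interior, since the pools can differ. Set cutoffs across independent runs.

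Once these controls are established, pass runs where the mimic follows YFP, treated wild type gains YFP-associated internal staining, and treated negatives do not. This pattern rests on one antibody, so confirm it for ours.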